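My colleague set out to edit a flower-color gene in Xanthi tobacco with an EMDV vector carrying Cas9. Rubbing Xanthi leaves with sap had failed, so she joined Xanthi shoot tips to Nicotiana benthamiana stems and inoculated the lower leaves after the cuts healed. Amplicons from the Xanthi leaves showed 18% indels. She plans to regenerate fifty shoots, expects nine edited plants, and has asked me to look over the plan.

Placing tobacco on top follows the usual source-sink logic, but it sacrifices roughly two thirds of the attainable editing. She should regraft with Xanthi as the rootstock, heal for seven days, inoculate the N. benthamiana scion, and culture symptomatic leaves from Xanthi side shoots. Support for this orientation is limited, so she should compare the new reads with her current ones. Her forecast also needs halving, since infected cells seem to form shoots poorly. Fifty regenerants from her present leaves would probably include only four or five edited plants.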